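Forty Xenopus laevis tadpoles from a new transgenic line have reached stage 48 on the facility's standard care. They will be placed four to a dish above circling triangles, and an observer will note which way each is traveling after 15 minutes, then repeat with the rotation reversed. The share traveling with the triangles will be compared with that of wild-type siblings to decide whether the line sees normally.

A recorded follower must first swim scorably, with probability s, and then match the rotation, with conditional probability p. The observed fraction is therefore F = s × p. Suppose p is 0.85. Then s = 0.9 gives about 0.77, whereas s = 0.4 gives 0.34, mimicking blindness. Dividing by s leaves an estimate based on only 16 animals.

We must therefore raise s, which satiety lowers. Keep both groups in clean medium without food for 24 hours beforehand and throughout testing, unlike in avoidance training. That duration is a rule of thumb, so verify that most animals swim and remain healthy.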